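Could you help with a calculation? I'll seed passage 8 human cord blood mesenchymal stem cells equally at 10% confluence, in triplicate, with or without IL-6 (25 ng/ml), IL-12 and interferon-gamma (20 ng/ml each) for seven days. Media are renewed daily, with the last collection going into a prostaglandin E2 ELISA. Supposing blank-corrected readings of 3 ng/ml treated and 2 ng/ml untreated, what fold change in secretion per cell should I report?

The detail that matters is seven days of growth from 10% confluence. Equal seeding gives you equal numbers on day zero, but your ELISA samples the final 24 hours, after the cells have had room for roughly three doublings. Interferon-gamma at this dose can slow mesenchymal stem cell proliferation, and a week of exposure may also cause some death. Daily feeding replenishes nutrients, but it renews the cytokines too.

Could the difference be large enough to matter? Your effect is only 1.5-fold, and losing just one doubling over the week would change cell number twofold. Both groups might converge if they reached confluence early, but you can't assume that with sparsely seeded passage 8 cells.

So these readings don't give you a per-cell fold change. With equal medium volumes, the calculation is:

Fold change per cell = (3/2) × (untreated viable cell count / treated viable cell count).

For illustration, if treated wells end with two-thirds as many cells, the answer is 2.25-fold. With half as many, it is 3-fold. The likely error in reporting 1.5 is therefore an underestimate.

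Count viable cells in each well immediately after the last collection, multiply its prostaglandin E2 concentration by the medium volume, and express secretion as ng per 100,000 cells per 24 hours. Without counts, report only a 1.5-fold higher concentration in the final day's conditioned medium.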